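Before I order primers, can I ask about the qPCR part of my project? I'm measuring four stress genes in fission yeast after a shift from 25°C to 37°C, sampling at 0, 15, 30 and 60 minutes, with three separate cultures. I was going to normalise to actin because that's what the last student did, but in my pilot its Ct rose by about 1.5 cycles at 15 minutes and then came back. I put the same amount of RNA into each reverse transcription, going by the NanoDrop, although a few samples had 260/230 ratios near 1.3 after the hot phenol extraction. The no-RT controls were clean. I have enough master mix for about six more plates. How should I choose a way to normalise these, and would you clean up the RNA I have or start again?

I'd clean up the RNA you have and normalise to the geometric mean of two or three references validated in your own time course. Actin alone is unsafe, because a 1.5 cycle rise would inflate your apparent induction nearly threefold. The dip is probably real, as heat shock transiently represses many growth-related transcripts, but residual phenol can also inflate NanoDrop readings and inhibit reverse transcription.

1. Check whether the low 260/230 samples were the 15 minute ones. If clean samples also show the dip in all three cultures, it is very likely biological. You can also run a fivefold dilution series of suspect RNA through reverse transcription, where steps clearly below 2.3 cycles indicate inhibition.

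2. Clean all twelve samples the same way on a spin column. If you have no columns, use a chloroform extraction, ethanol precipitation and two 70% ethanol washes. Aim for a 260/230 near 2, requantify by Qubit if possible, and check for sharp rRNA bands on a gel. Start again only if the RNA is degraded or too little remains.

3. Order primers for four or five candidate references from different pathways, choosing genes that stay flat in published fission yeast heat shock data, such as Chen and colleagues' 2003 stress study. Avoid ribosomal protein genes, which fall sharply.

4. Make all the cDNA in one batch from equal input, say 500 ng. Spend about two plates checking primer efficiencies (90 to 110%, with single melt peaks) and one testing the candidates and actin across the samples. Keep those that vary by less than about half a cycle with no time trend.

5. Run four targets and two references in duplicate. That takes 144 wells plus controls, or two 96-well plates, leaving one spare. Keep all samples for each gene on the same plate.

If no candidate holds steady, normalise to carefully measured RNA input, with an external RNA spike added before reverse transcription to monitor its efficiency.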